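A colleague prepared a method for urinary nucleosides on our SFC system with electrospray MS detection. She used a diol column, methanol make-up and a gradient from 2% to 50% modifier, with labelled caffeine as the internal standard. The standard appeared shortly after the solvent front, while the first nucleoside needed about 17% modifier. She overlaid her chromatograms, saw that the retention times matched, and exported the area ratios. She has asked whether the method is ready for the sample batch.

In SFC with electrospray detection, a peak that elutes in CO2-rich mobile phase can vary widely in area while arriving exactly on time. The spray can pulse under those conditions, even with make-up solvent running. Her matching retention times therefore do not establish that the areas are reliable, and the peak most at risk is the one by which she divides every result.

With independent errors, the relative standard deviation of a ratio is approximately √(RSD(analyte)² + RSD(standard)²). A standard three times as noisy as an analyte would roughly triple the scatter in that analyte's result.

The main change I recommend is to raise the starting modifier, since none of her nucleosides elutes in the opening stretch.

1. She should use her run to 50% as the scouting gradient and confirm that the 17% figure allows for gradient delay.
2. She should set the start a few points below that figure, at about 13%. This also shortens the gradient.
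3. She should inject spiked urine about six times at that start and six times at 2%, then calculate RSDs for the standard's raw area, each nucleoside's area and each ratio. If only early peaks scatter, pulsing is likely, particularly if their UV areas hold steady.
4. She should check that the first nucleosides are still resolved and that the standard is clear of the solvent front.
5. If the standard is lost in the front, or dividing by it worsens precision, she should use one that elutes among the analytes, such as labelled uridine. The label is needed because urine contains uridine.

Support for the higher start comes from limited work on a single instrument, and her column and interface may not show the problem. I would approve the batch once these checks support the chosen setting. If the nucleosides need low modifier levels to separate, the higher start is unsuitable.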